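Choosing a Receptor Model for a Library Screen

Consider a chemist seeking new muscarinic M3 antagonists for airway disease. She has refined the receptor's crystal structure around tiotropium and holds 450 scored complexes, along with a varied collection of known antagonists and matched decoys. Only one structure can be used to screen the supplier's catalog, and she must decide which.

Resemblance to the crystal pose is an unreliable guide, because screening uses only the vacated pocket. A reversed ligand or missing canonical contact can produce the best model, while near-native models can underperform the crystal.

She should encode the roughly 25 best-scoring complexes as interaction fingerprints and group them by Jaccard distance, starting at 0.6. She then docks antagonists and decoys into the crystal and each group's highest scorer, including lone members, and chooses by early enrichment. The practice has had little validation, so antagonists excluded from selection should confirm her choice.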